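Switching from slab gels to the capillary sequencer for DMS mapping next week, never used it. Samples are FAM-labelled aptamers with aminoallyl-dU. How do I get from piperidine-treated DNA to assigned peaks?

Run the samples as fragment analysis with an internal size standard, then assign peaks against chemical ladders from the same aptamer. This assumes a single terminal FAM.

1. Dry off the piperidine, redry twice from water, then ethanol precipitate with glycogen and wash with 70% ethanol. Salt suppresses injection.
2. Mix 1 µL of sample with 10 µL Hi-Di formamide and about 0.3 µL of a short standard, such as GeneScan 120 LIZ. Try several dilutions spanning roughly 1 to 50 fmol.
3. Heat for 3 minutes at 95 °C, chill and run. Confirm that the instrument is calibrated for FAM and LIZ.
4. Include untreated, piperidine-only, G and A+G samples.
5. Align traces by the standard in Peak Scanner or GeneMapper, then match the pattern to your sequence. Aminoallyl-dU (X) cleaves in both reactions, so read the formic acid ladder as A+G+X and DMS as G+X, even if the piperidine-only trace is clean. Otherwise each X shifts your count. If unsure, compare a version made with thymine, which should lack those peaks. Don't trust called sizes, since dye, amines and terminal phosphates shift mobility.
6. Normalise peak areas to total signal, subtract background and compare conditions, scoring protection only at guanines. If full length saturates, use a weaker injection or normalise to unchanging peaks.

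Include one sample you've already read on a slab. Fragments below about 15 to 20 bases are unreliable, so keep the gel for positions near the label.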